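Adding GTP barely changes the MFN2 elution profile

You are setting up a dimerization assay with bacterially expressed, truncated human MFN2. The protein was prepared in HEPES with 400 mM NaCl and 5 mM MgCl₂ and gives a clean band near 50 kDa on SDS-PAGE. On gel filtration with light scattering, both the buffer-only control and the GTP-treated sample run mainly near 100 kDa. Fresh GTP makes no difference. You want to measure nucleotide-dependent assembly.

The likely cause is that your control has already dimerized using nucleotide from E. coli. MFN2 stays paired after hydrolysis and sheds GDP slowly in ordinary GTPase buffers, leaving little monomer to respond.

Start a new preparation, leaving magnesium out and raising the salt. Use 1 M NaCl for lysis and for Ni-NTA washing and elution. Follow with overnight dialysis at 4 °C against 20 mM HEPES at pH 7.5, 800 mM NaCl and 2.5 mM β-mercaptoethanol. The protein should first meet 5 mM MgCl₂ and 150 mM KCl on the gel-filtration column. Make both changes, because it is not known whether either suffices.

Simply collecting monomer from the old batch is unreliable, since monomers can carry GDP. Verify that the new material is about 50 kDa and that a denatured portion releases no GDP or GTP on ion-pair reversed-phase HPLC at 254 nm.

Then repeat the assay with 50 µM protein and 500 µM GTP for two hours at room temperature. Dimers should now form while the control stays monomeric.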